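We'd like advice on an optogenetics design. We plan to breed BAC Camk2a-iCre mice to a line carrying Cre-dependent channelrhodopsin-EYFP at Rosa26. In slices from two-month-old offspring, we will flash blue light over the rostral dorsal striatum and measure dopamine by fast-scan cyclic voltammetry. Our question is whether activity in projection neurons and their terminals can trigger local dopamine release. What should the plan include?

It should allow for direct stimulation of cholinergic interneurons. This Cre line recombines in around 80% of them, and has done so in your recording region by four to five weeks. Removing a stop cassette is just as permanent as deleting a floxed gene, so those cells will make the opsin whether or not they still make Cre. Synchronous cholinergic firing can itself release dopamine, which means that a light-evoked signal would not establish a role for projection neurons.

Looking at EYFP alone will not help much. These interneurons are fewer than one in fifty striatal neurons and are lost among the labeled spiny cells. Fix matched sections from Cre-positive and Cre-negative littermates, stain for choline acetyltransferase and EYFP, and use confocal images to score the fraction of cholinergic cell bodies with opsin in their membranes.

Describe responses from this cross as stimulation of a mixed population. For your actual question, first try delivering the opsin virally to cortex, and illuminate those terminals in the striatum.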